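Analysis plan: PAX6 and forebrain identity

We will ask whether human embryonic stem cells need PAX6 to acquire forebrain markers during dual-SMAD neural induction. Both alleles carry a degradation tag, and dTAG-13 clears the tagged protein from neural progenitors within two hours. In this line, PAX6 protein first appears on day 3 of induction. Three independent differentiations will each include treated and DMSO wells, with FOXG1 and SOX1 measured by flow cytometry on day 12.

The natural first choice is to add the degrader with the induction medium, and here that is sound. This schedule can give a false negative when the target is already present at the cue, because residual protein or its effects on chromatin may persist into the first hours of differentiation. Such targets should be depleted beforehand. PAX6 does not appear until day 3, so there is nothing to clear in advance. We will dose from day 0, refresh daily, confirm that PAX6 stays depleted, and compare marker-positive fractions with DMSO within each differentiation.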